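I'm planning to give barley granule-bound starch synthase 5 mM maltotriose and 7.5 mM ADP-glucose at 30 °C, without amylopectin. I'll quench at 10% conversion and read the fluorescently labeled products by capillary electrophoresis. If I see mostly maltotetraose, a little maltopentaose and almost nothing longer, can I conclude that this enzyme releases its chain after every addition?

Best answer: You would be describing a whole series of substrates from its smallest members. An enzyme's rate and mechanism can both depend on substrate size, and a reaction stopped early says nothing about sizes it never reached. Your chains will barely pass five units, so the enzyme will look distributive, and you would miss what it does later.

The barley enzyme changes abruptly at a degree of polymerization (DP) of about eight. It looks distributive through DP6, accumulates DP7, and on DP8 is nearly three times as active and appears modestly processive. Nobody knows why.

Run an acceptor of DP8 to DP10 beside your maltotriose, sampling both from a few percent conversion until just before the donor runs out. Measure initial rates on each length, and compare both profiles with a distributive simulation built from those rates. Look for an early tail that the simulation can't reproduce, and state your conclusion separately for each length.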